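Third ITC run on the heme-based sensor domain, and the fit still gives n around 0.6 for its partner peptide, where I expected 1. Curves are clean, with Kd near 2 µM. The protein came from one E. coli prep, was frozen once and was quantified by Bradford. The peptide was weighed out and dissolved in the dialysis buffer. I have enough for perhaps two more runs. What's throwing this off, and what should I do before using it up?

My best bet is a concentration error. Assuming the protein is in the cell, n of 0.6 means you have less binding-competent protein than you think, and Bradford can easily be off by that much. Weighed peptide usually contains water and counterions, but that pushes n up, so it would only explain this if the peptide were in the cell.

Next comes incomplete heme loading or mixed redox or ligand states, if only one form binds. Freezing damage is third. One peptide per dimer is also plausible, but consider that after checking concentrations.

Before another run, spin an aliquot and take a UV-visible spectrum. Measure heme by pyridine hemochrome, and protein by amino acid analysis or A280 corrected for heme. Check the peptide by A280 if it has Trp or Tyr, otherwise by amino acid analysis. Then refit your existing data. If corrected concentrations give n near 1, you're done. If only the heme concentration does, apoprotein is probably inactive, so reconstitute with hemin and desalt.

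If n stays low, run a little on size exclusion, ideally with MALS. Remove any aggregate, and use one run on that material in a single heme state, with about 25 µM protein and 250 µM peptide. Keep the last in reserve. A clean, fully loaded dimer that still gives about 0.5 probably does bind one peptide.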